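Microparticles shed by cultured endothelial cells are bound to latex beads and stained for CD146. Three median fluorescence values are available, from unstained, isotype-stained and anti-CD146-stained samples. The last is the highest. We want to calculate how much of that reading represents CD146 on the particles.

Write the reading as F = B + N + S, where B is bead background and autofluorescence, N is antibody sticking nonspecifically to particles, and S is specific binding. Empty beads omit N. An isotype has its own N. Subtracting either can therefore leave signal when S is zero.

Equal amounts of identically processed particles from CD146-negative cells, given the same antibody, yield F₀ ≈ B + N. Hence S ≈ F − F₀, credible only when consistently larger than the variation among negative preparations.

Check B by staining blocked, empty beads. If it stays high, try staining and washing before coupling, then remeasure both F and F₀.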